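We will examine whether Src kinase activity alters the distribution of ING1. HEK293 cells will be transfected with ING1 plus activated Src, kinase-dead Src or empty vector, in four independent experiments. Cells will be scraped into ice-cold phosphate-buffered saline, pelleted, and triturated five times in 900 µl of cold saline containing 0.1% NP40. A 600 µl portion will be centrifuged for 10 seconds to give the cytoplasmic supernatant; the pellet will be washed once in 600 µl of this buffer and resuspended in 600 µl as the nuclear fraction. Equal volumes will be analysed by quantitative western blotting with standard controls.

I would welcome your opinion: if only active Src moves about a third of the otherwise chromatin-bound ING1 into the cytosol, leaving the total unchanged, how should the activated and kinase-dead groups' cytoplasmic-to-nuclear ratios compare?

Your blot measures how much ING1 is soluble and how much pellets after brief detergent treatment. Both fractions come from the same 600 µl portion and end up in about 600 µl, so equal volumes represent equal cell numbers and the ratio needs no correction.

Unbroken cells or trapped cytoplasm could make cytosolic ING1 look nuclear. However, HEK293 cells lyse readily in 0.1% NP40, and the wash removes most residual supernatant. Even if 10% of the cytoplasm stayed in the pellet, a true ratio of 0.50 would fall only to about 0.43. Hiding the shift would require most cells to remain intact, which tubulin in the nuclear fraction would reveal.

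Conversely, soluble nuclear protein can leak out during lysis, so release from chromatin without export could mimic relocation. Chromatin-bound ING1 should stay in the pellet during this short, mild treatment, though, so if Src did nothing, all three groups would give similarly low ratios. Leakage therefore does not threaten your prediction, although imaging would help if you later argue from the blot to export.

The activated Src group should have a clearly higher cytoplasmic-to-nuclear ratio: about 0.5, from one-third divided by two-thirds, against near zero for kinase-dead Src, which should resemble empty vector. If roughly 10% of ING1 is soluble at baseline, expect about 0.67 against 0.11. The exact fold difference depends heavily on that baseline, while the summed signal should stay unchanged.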